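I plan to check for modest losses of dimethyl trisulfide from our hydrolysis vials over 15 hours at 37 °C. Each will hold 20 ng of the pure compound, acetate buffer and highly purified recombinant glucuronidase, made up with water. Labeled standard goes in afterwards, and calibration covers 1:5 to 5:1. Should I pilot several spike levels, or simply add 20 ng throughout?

Matching a spike to what was present before an incubation can fail when the mixture generates more analyte along the way. In urine treated with Helix pomatia glucuronidase/sulfatase, dimethyl trisulfide rises about sixteenfold despite having no conjugation site, so spikes there must be based on measured release.

The route is unknown, but any route needs starting material. Your vials contain no urine or crude extract, only a known dose in a defined solution. The amount can stay level or fall.

Simply add 20 ng throughout. Full retention will give 1:1, and even losing half will give 1:2, comfortably within your calibration. Spike after incubation, extract as usual, and compare the amount found with the 20 ng that you put in.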